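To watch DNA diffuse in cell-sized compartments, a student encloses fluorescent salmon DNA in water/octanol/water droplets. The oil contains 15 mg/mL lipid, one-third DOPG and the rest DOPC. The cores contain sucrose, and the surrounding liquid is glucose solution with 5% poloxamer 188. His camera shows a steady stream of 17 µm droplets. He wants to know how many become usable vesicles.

**1. Which step comes first?**

Add a membrane dye to a small batch and count the intact vesicles that still contain fluorescent DNA. Steady droplet production says little about survival, because membranes can fail later, when octanol peels away. Brightfield barely shows the vesicles, and freed oil accompanies both success and failure.

**2. What would widespread DNA fluorescence and few vesicles suggest?**

They suggest rupture, which 5% poloxamer can cause when glycerol is absent. He should try 0.1% w/v (1 mg/mL) in the surrounding liquid and 0.02% in the cores, then count again. Experience at 5% spans dependable production to nearly total loss, and the difference between labs is unexplained. If his vesicles survive, he can leave the surfactant alone.

**3. What if the new vesicles stay filled but keep an oil cap?**

Separation has stalled. For salt-free solutions, he can try 25 mg/mL lipid at 2:1 DOPG:DOPC, or move slightly squeezed droplets at around 1 mm/s. A one-minute spin at 2,000 × g may release remaining caps. These settings derive from just one apparatus, so he should confirm that the caps go and the DNA stays.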